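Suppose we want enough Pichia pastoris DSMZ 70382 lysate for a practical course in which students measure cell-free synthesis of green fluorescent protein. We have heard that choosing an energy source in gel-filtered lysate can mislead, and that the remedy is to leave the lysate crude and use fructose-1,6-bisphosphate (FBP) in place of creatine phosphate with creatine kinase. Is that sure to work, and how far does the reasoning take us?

Every yield comes from an energy source acting in a particular lysate. After subtracting no-template backgrounds, define R as the yield with FBP divided by the yield with creatine phosphate and kinase.

A screen in filtered lysate estimates R(filtered), which we expect to be below 1. Rejecting FBP altogether assumes that R(crude) is also below 1. Yet for this strain and reporter, R(crude) is about 2, so that inference fails.

Attributing the difference to filtration requires assuming that reporter, readout and batch contribute nothing. That step is unproven, because the two rankings are not like for like. Choosing the fuel for crude lysate, however, requires only R(crude).

The course can therefore rely on FBP's advantage, although careful tuning of creatine phosphate could narrow the margin. Ratios alone cannot rank absolute yields across preparations, but the crude route also saves a column step and purchased kinase.

Use 35% crude lysate with 40 mM FBP and 7.6 mM magnesium acetate. Omit NAD, which reduces yield, and skip cyclic AMP and phosphate, which add nothing detectable.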